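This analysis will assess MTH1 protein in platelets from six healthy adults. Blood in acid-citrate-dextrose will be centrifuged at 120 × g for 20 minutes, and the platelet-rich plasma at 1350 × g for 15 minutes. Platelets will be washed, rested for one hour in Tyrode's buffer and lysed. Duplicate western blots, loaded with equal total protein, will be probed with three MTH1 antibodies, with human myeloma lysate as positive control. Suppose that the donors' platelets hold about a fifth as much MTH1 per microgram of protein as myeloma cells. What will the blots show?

I start with an MTH1 molecule inside a circulating platelet, where it is a small, soluble enzyme found in the cytosol and mitochondria. The platelet enters acidic citrate, which lowers free calcium and restrains activation. It stays in the plasma during the slow spin, is pelleted and washed, and then sits in Tyrode's buffer for an hour.

Could MTH1 disappear along the way? Pelleting may cause slight activation and granule release, but MTH1 is not a typical granule cargo. Losing much of it would require widespread cell rupture or rapid degradation. Neither is likely during a routine wash and rest in cells that normally circulate for over a week. At lysis, cold buffer with protease inhibitors should preserve it.

I also wonder whether stray leukocytes could supply the signal, since each carries far more protein than a platelet. The gentle first spin removes most of them, and provided the buffy coat is avoided, the remainder should be far too few to produce a fifth of the myeloma signal across a whole lane.

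I therefore expect a band at about 18 kDa in all six donors, aligned with the main myeloma band and seen with all three antibodies, although their sensitivities will differ. Within the linear detection range, it should be roughly a fifth as intense as the control, with some donor variation and similar duplicates. A short exposure suited to myeloma may make it look faint, but a longer one should show it clearly.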